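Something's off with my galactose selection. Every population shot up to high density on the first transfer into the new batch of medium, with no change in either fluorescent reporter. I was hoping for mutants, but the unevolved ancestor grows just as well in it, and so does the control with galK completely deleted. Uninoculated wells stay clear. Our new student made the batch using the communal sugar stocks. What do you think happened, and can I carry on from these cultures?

The new medium almost certainly contains another carbon source, probably glucose from a mixed-up or contaminated sugar stock. Growth of the galK deletion shows that galactose use isn't needed, and the clear blanks argue against microbes in the medium.

I'd restart from the last populations before that transfer. One unselected passage probably did little harm, so if these are all you have, freeze some, wash twice in carbon-free salts and return a large inoculum to good medium, noting the lapse.

1. Make fresh galactose from high-purity, low-glucose powder and filter sterilize it. Ordinary grades can contain enough glucose to give background growth.

2. Inoculate washed galK deletion cells into the base medium with no sugar, suspect galactose, fresh galactose or glucose. Overnight growth only with the suspect stock and glucose identifies the stock. Growth without sugar points to the base or a supplement, such as casamino acids or glycerol, so remake those.

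3. Go through the bottles and recipe with the student, since the communal stock may have been wrong already. A glucose test strip can give you a quick answer. Set that bottle aside and warn its other users.

Expect a lag when the cultures return to galactose, and test each future batch with the deletion strain and ancestor before your populations go into it.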